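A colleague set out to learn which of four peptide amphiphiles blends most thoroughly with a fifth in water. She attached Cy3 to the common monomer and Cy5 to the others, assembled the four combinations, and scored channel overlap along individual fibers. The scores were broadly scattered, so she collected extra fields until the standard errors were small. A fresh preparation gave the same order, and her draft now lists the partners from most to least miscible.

The repeat establishes precision, but the conclusion applies only to these labeled samples. Each dye may alter each monomer's packing in its own way. That explanation is unproven, but exchanging the labels can move the average score and reshape its histogram. Extra fields and matching repeats carry the same bias.

I would request four more co-assemblies with the colors reversed, which takes five new conjugates. She should plot per-fiber zero-shift normalized cross-correlation for each orientation separately, because averaging them need not remove the bias. A changed order, or a shift comparable to the spacing between partners, rules out an image-based list.

The miscibility claim also needs untagged material. She should measure circular dichroism across compositions, at fixed total concentration and on the assembly plateau, looking for departures from the composition-weighted pure signals that exceed replicate error. She should then follow each monomer's hydrogen/deuterium exchange by mass spectrometry in pure and equimolar fibers, looking for kinetics that converge on blending. Where those results agree, she can report a qualitative order.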